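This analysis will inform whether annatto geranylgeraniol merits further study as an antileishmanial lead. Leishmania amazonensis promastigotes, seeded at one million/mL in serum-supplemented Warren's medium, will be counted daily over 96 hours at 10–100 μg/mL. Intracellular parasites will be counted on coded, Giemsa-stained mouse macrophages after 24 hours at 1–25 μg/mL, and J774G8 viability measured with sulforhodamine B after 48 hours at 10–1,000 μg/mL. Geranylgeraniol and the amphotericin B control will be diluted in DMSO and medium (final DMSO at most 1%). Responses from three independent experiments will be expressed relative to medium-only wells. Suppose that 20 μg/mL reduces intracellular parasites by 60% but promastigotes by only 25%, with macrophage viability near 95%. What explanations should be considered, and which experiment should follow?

My first thought is the solvent, since medium-only wells cannot separate its effect from the compound's. However, if one stock delivers 1,000 μg/mL at no more than 1% DMSO, then 20 μg/mL carries at most 0.02%. Even with a weaker stock and the full 1%, I would expect slight growth inhibition at most, well short of removing 60% of intracellular parasites in a day.

Could host damage mimic parasite killing? Viability near 95% after twice the exposure makes that unlikely, although I would check cell density on the infected slides, particularly if those are primary macrophages.

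I also wonder how comparable the two percentages are. Promastigotes multiply for four days in rich medium, where a lipophilic alcohol can bind serum or be metabolised, allowing growth to recover. That could exaggerate the gap, and the daily counts will show whether early inhibition faded. It would not explain away the intracellular effect.

I would therefore read this as real, modest intracellular activity at about 70 μM. The main explanations are greater amastigote sensitivity, accumulation in macrophages or their parasitophorous vacuoles, and a host-mediated effect such as nitric oxide production. Next I would run matched 24-hour dose responses on axenic or freshly isolated amastigotes, promastigotes and infected macrophages, matching serum and DMSO, and adding nitrite measurements and an iNOS inhibitor arm for the macrophages. Similar potency against free and intracellular amastigotes would support direct stage-selective action, whereas greater potency inside cells would favour accumulation or host involvement, with inhibitor reversal implicating nitric oxide.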